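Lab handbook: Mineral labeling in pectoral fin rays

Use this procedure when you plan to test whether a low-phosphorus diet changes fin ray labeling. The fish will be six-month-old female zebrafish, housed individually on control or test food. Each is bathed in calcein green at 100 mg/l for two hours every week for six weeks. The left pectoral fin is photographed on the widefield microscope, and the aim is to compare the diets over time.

Ordinary outlining is appropriate for this assay. Calcein measurements pick up a changing skin signal where breeding tubercles lie over bone, as on the lower jaw, and males carry tubercles on their pectoral fins too. Female pectoral fins lack them, so measure the rays directly.

1. Record each fish's identity, diet and standard length. These records let you follow individuals and distinguish a labeling difference from a difference in growth.

2. Prepare the calcein bath at the same concentration, pH and temperature each week, and time the two hours. Consistent exposure makes the sessions comparable.

3. Rinse every fish in clean system water for the same length of time, because leftover free dye raises the background.

4. Anesthetize the fish according to the approved animal protocol, and spread the left pectoral fin flat. Folded or overlapping rays add their signals together.

5. Photograph the fin with fixed magnification, illumination, exposure and gain. Choose settings that leave the brightest rays unsaturated, since clipped pixels hide real differences. Return the fish to clean water and watch it recover.

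6. Code the filenames, and outline the same rays between the same anatomical landmarks in every image. Coding keeps knowledge of the diet from influencing your tracing, and landmarks keep the region consistent.

7. Measure mean intensity within the outlines, and subtract the mean of a nearby region without rays. This removes the diffuse background in that image.

8. Average the rays to give one value per fish per session, because rays from one animal are not independent replicates.

9. Plot each fish's values against time, and compare the diets with an analysis that accounts for repeated measurements. Report the result as background-corrected calcein labeling of the pectoral fin rays.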